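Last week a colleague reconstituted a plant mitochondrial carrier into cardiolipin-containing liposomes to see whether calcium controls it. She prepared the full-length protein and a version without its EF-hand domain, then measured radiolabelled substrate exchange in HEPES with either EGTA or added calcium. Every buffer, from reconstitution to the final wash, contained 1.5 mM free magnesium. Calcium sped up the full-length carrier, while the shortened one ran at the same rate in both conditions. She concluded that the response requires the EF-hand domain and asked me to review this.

Her reading is sound. The comparison she made can mislead when anionic liposomes sit in low-salt buffer and EGTA takes away their only divalent cations. Transport can then stop, apparently because the membrane becomes unstable, and adding calcium restores uptake whether or not the protein senses it.

Her vesicles were never in that state. They had 1.5 mM free magnesium throughout, and EGTA binds magnesium only weakly, so the lipid headgroups had counter-charges in both conditions. The shortened carrier agrees with this, since it would also have slowed in EGTA if the membranes had been failing.

She can therefore analyse the data as planned. She should fit the early, linear part of each time course and divide the slope by the moles of carrier incorporated. For each construct, she should then report the calcium rate divided by the EGTA rate, with its uncertainty across independent reconstitutions. The buffers need no redesign. Her results support calcium stimulation that depends on the EF-hand domain, and she can write them up that way.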